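Faint lipid labelling in fibroblasts fed a galactose tracer might suggest inherently slow synthesis. If glucose was lowered to favour the tracer, however, the medium may be responsible. Such cells reportedly label poorly, probably for lack of energy and building blocks.

The yeast Pichia can be similarly misjudged in diluted salts, where its secreted product may be degraded, possibly because nitrogen runs out and proteases escape. In both, a deliberate economy seems to bring an accidental deficiency.

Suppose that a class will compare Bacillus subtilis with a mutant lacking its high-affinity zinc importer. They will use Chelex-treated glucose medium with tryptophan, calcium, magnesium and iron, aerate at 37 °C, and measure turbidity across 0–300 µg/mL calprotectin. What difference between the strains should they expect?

This restriction also reaches beyond its purpose. Manganese, like the fibroblasts' glucose or the yeast's nitrogen, supports the output being measured, yet it is omitted and calprotectin binds it. Both strains may therefore grow feebly, suggesting that the importer hardly matters. For Bacillus this remains a suspicion, drawn from Acinetobacter amid mixed reports.

Since zinc scarcity is the point of the exercise, only the accidental deficiency should be corrected. The main series should contain about 25 µM manganese, double the top dose's binding capacity, and no added zinc. The instructor should first check tolerance without calprotectin, then compare series with and without manganese. If masking is occurring, supplementation should favour wildtype, and a further 25 µM zinc should rescue the mutant.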